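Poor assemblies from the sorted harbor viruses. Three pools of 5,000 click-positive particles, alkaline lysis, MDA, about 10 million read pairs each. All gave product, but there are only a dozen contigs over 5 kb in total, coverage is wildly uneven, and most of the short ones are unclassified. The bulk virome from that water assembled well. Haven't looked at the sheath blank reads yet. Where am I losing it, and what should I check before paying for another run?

Most likely too little intact DNA is entering the MDA. Five thousand 50 kb genomes total only about 0.3 pg, and deeper sequencing won't rescue that. I would suspect these causes, in order:

- Background DNA dominates, especially if many events were dye aggregates. Require a DNA stain in the gate, clean the fluidics and use UV-treated sheath.
- MDA overamplifies small circles and early templates. Use smaller, shorter reactions and more pools.
- Capsids aren't opening. Add freeze-thaw cycles before the KOH.
- Copper and ascorbate nick DNA when oxygen is present. Bubble reagents with argon and keep tubes closed, which should limit damage, rather than shortening the reaction, which can leave virions too dim to sort cleanly. Six hours with 0.1 µM picolyl azide, 0.5 mM copper, 2.5 mM THPTA and 25 mM each of aminoguanidine and ascorbate can improve separation and leave DNA amplifiable, though not necessarily intact. Quench with EDTA and avoid aldehyde fixation.

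Start with the blank, mapping each pool's reads to its contigs and to the bulk virome. Heavy overlap with the blank means contamination, narrow islands on viral contigs suggest damaged or scarce template, and a few very deep circles indicate MDA bias. Also try normalizing coverage and reassembling with SPAdes in single-cell mode.

Before resequencing, sort 5,000 SYBR-stained particles of a known phage with and without click treatment, then compare real-time MDA and phage qPCR of the products. If only the clicked sample fails, blame the chemistry. If both do, look at sorting and lysis.

You may not need new assemblies, since bulk contigs covered across replicate pools but not the blank already give you candidate active viruses.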